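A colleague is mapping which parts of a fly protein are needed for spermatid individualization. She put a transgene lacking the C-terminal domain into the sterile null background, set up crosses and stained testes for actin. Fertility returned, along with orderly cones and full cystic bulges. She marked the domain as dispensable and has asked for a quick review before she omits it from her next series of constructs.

Hold the new constructs, because dropping the domain assumes a complete rescue. A partial rescue could give the same observations. Offspring require only some working cysts, and orderly cones can pass along spermatids without separating them. Even failure in around half the cysts can go unseen, although there is little evidence on how common that is.

Compare the truncated rescue, full-length rescue and matched wild type by transmission electron microscopy, fixing an acceptable difference first. Section testes from several males of each, two to four days old. Score only mature cysts, recognized by their central position and differentiated mitochondria with a dark major derivative. The wild type will show how many unfinished cysts slip through that selection.

Record whether all 64 spermatids have individual membranes. Then record separately whether they retain excess cytoplasm, since the truncation might restore enclosure without restoring clearance. If both defect rates, calculated per male, match controls within your margin, proceed. If only the full-length protein achieves that, the domain contributes and should stay.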